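An HIV antibody's inhibition curve can flatten at 35%, however much is added. Because convention demands 50%, the virus is scored as resistant and real activity goes unrecorded. Immunologists recover it by inspecting the curves and adopting a lower threshold that still exceeds background. Any cutoff designed for strong signals can erase weak ones.

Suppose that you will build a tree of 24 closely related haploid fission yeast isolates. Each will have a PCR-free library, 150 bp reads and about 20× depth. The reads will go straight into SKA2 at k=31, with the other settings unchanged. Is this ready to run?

This plan also has a preset pass mark, which faint but real signals will miss. SKA2's minimum of five observations per k-mer corresponds to 50% inhibition, and thinly covered variants to the low curves. In bacteria at 20×, that default can discard most SNPs, making isolates look too similar. Suspect falsely short branches in yeast too, and check before building the tree.

1. Run `ska cov` at k=31, including the shallowest isolates.
2. Inspect the fit, and find where true k-mers begin to outnumber errors, probably near 3.
3. Run `ska build` on the reads with that `--min-count`.
4. Compare distances across thresholds, and cross-check by read mapping if the groupings remain unstable.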